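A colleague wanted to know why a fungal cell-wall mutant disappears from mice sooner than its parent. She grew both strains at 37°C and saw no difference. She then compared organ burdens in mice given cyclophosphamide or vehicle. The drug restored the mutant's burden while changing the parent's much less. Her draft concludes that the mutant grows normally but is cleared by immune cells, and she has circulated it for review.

The conclusion is premature, because both observations also fit a heat-sensitive mutant. Healthy mice cycle from about 36.5°C by day to 37.8°C at night, and a strain that thrives at 37°C can fail at 38°C. Cyclophosphamide can cool mice by about 1°C, which could rescue that strain while hardly affecting its parent.

She should first grow the parent, mutant and complemented strain at 36, 37, 38 and 39°C and their usual culture temperature, in liquid and as agar spots. A calibrated probe should confirm each temperature within 0.2°C. Across at least three independent runs, she should divide mutant growth rate by parent growth rate and look for a drop that complementation corrects.

She also needs day and night core temperatures from both mouse groups. If the ratio is worse at vehicle temperatures, she should warm treated mice to match controls. Losing the rescue would support cooling, while keeping it would support immunity or another drug effect. Evidence for rescue by cooling is limited and indirect, so her own measurements should decide.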